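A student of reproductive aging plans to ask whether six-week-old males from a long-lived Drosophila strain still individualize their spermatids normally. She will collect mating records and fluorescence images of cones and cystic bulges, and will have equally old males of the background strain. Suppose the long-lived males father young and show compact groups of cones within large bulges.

**Most people would start by calling this normal. Is that justified?**

No. Those signs can coexist with defects in roughly half the cysts. One mutant shows this, but its frequency is unknown, and old males need their own check.

**What should she examine?**

She should compare mature cysts from both strains by electron microscopy, scoring individual membranes and cytoplasm clearance separately.

**What should she report?**

Without sections, she reports only fertility and cone appearance. With them, she reports a defect if either fault clearly exceeds the control level, and otherwise gives counts showing no large defect detected.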